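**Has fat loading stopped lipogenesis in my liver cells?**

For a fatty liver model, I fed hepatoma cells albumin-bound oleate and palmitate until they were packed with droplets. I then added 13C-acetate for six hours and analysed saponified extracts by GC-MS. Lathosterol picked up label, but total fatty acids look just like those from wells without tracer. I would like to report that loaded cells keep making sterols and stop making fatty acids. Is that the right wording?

**Best answer**

Your cells are packed with imported, unlabelled fat, and saponification mixes all of it with whatever they made in six hours. Lathosterol is a tiny pool, so a little tracer changes its isotope content substantially. The same amount, or much more, could disappear into the natural 13C of those droplets. Loading may really suppress synthesis, but it also lowers enrichment when synthesis is unchanged.

Measure total fatty acid carbon per well, and take a plausible tracer incorporation from an independent source, such as unloaded cells. Divide the incorporation by the pool. If that predicted excess is near the scatter of your tracer-free wells, this assay cannot answer your question.

In that case, give loaded and unloaded cells [1-14C]acetate with matched acetate and nutrient concentrations. Extract and transesterify the lipids, isolate the methyl ester and sterol bands by thin-layer chromatography, and count them. Divide each count in dpm by the medium's dpm per nmol of total acetate, and normalise to hours and cells. Stored fat adds essentially no radioactivity.

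For now, write "below detection". Multiplying an insignificant excess by your enormous pool will not produce a trustworthy rate.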